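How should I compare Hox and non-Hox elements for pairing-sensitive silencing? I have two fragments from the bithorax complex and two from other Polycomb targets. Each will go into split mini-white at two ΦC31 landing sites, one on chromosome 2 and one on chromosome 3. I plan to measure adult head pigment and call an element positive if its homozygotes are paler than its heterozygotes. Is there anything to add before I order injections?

Add the empty reporter at both sites. At some intergenic sites, split mini-white by itself makes homozygous eyes several times to around ten times as pigmented as heterozygous ones. An element can remove much of that gain and still leave homozygotes darker, so your rule would miss it.

Measure background-subtracted pigment in flies of one age and sex, and calculate this for each element at each site:

Score = (element heterozygote/element homozygote) ÷ (empty heterozygote/empty homozygote).

Always use the control from the matching site. If it rose ninefold and your element rose only 1.5-fold, the score would be 6, although your rule would say negative. Values around 1 mean little or no pairing-sensitive silencing, and larger ones are read as silencing, though pigment alone doesn't prove pairing is the cause.

Show the four pigment values behind every score, as differences among heterozygotes move it too. An element can score high at one site and near 1 at another, so compare Hox with non-Hox within each site, and try further sites before writing any element off.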